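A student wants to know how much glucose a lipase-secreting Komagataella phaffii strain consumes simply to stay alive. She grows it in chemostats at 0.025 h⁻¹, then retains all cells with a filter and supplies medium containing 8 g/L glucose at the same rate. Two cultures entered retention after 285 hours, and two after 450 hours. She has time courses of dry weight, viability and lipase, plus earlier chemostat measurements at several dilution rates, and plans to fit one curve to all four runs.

Begin with where the glucose goes. Living cells divide it among growth, maintenance and product:

qS = μ/YXS + mS + qP/YPS.

Here qS and qP are uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum yields.

Nearly all incoming glucose is consumed, so qS × Xv = D × CS, where Xv is viable biomass, D is perfusion rate and CS is feed concentration. With a specific death rate kd, substitution gives

dXv/dt = YXS × [D × CS − (mS + qP/YPS) × Xv] − kd × Xv.

Dead biomass stays behind the filter and accumulates at kd × Xv, so viability must be followed throughout. When death and production are negligible, setting the derivative to zero gives a plateau of D × CS/mS.

Fitting one curve therefore assumes that all four cultures share mS and kd. Nothing in these balances guarantees that. Five volume changes replace about 99% of the original medium, but say nothing about how cells will adapt to scarcer glucose. Nor does a small number of extra generations ensure equal adaptation. In this yeast, about a week more in a slow chemostat can nearly double maintenance and depress viability and biomass yield. By the equation, the plateau would then roughly halve.

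The procedure follows from this.

1. Calculate volume changes as dilution rate times hours. Hers are about seven and eleven, so the pairs must be analyzed separately.

2. Fit mS and kd for each run, provisionally expecting the later pair to fare worse.

3. Regress chemostat qS − qP/YPS against μ in moving windows of three dilution rates. Predict accumulation from the range where slope (1/YXS) and intercept (mS) stabilize. Investigate shortfalls through chemostat duration, leakage and feed errors.

4. Schedule future inoculations backward so that every culture switches, at confirmed steady state, near seven volume changes.

The duration effect rests on little evidence, with no established mechanism or threshold. Replicated runs at different durations can define her acceptable window.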